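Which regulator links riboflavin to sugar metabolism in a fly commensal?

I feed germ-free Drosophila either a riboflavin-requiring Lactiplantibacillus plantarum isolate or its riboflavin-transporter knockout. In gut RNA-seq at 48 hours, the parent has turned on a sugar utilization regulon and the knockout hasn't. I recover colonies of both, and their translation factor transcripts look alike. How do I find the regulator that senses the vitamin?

Most people would start by searching the promoters for a shared motif. You would probably find one, since this is a regulon, but a knockout too starved to induce anything would give the same gene list. Translation factor transcripts can keep their usual share of reads after synthesis has stalled.

Give both strains a fluorescent reporter driven by an unrelated inducer, and verify it in broth. Feed inducer or vehicle to separate groups soon after colonization and at 48 hours, using the shortest pulse that clearly lights up the parent. Identify all bacteria with an independent label, set the threshold from vehicle controls, and divide positive cells by total cells in each replicate. Plate guts in parallel, since dead bacteria are dark too.

If the knockout responds early but goes dark later while remaining viable, and the parent still responds, it has become quiescent. If it keeps pace with the parent, start your regulator search. A dark parent makes the test uninformative. The evidence for this effect comes from one species in macrophages, so treat it as a possibility to test in flies.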